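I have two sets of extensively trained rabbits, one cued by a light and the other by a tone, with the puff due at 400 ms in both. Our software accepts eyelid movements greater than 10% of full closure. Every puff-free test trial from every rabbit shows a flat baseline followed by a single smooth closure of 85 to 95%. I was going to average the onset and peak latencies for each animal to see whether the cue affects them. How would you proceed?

Go ahead with your averages. Latencies need adjusting for response size when a weakly trained group's detections include a greater proportion of tiny, chance twitches, which can pass for mistimed blinks. Every one of your test trials contains one nearly complete closure, so such twitches are not being scored in either set.

Calculate each rabbit's mean onset and mean peak latency, then compare the cues using Welch's t-test, with the rabbit as the unit. Give both differences in milliseconds with confidence intervals, and interpret them as estimates of how the cue affects timing.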